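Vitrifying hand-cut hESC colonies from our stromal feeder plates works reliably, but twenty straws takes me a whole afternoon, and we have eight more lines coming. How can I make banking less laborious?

I'd switch to slow freezing in cryovials with the ROCK inhibitor Y-27632, harvesting whole wells instead of cutting colonies. Twenty vials should take about an hour.

Remove differentiated patches from actively growing cultures and give them 10 µM Y-27632 for an hour. Dissociate with Accutase, spin at 200 g for four minutes, and freeze 0.5 to 1 million cells per vial in cold CryoStor CS10 or 90% serum replacement with 10% DMSO. Some feeder carryover is fine. Leave the vials in a CoolCell at -80°C overnight, then move them to nitrogen. Thaw quickly, dilute gently, spin, and plate each vial onto one or two wells of a six-well feeder plate, with Y-27632 for the first 24 hours.

If your feeders are human MSCs in serum replacement medium, single cells can recover even without inhibitor, but added bFGF can reduce their attachment and survival. Test cultures grown for several passages and thawed without it alongside your usual ones. On mouse feeders, keep bFGF to prevent differentiation.

If you'd rather avoid single cells, which can favour abnormal variants over repeated passages, freeze small collagenase clumps in CS10, at about one well per vial, though on human MSCs you may get fewer colonies back. Keep vitrification for very early lines with only a few colonies, or any that recover poorly.

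Try three vials from one established line first, comparing recovery with a straw at about day 12, then checking pluripotency markers and karyotype. For each new line, vitrify three to five straws as insurance until a vial passes its test thaw and mycoplasma check. Stagger the eight lines so they aren't all ready on the same afternoon.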